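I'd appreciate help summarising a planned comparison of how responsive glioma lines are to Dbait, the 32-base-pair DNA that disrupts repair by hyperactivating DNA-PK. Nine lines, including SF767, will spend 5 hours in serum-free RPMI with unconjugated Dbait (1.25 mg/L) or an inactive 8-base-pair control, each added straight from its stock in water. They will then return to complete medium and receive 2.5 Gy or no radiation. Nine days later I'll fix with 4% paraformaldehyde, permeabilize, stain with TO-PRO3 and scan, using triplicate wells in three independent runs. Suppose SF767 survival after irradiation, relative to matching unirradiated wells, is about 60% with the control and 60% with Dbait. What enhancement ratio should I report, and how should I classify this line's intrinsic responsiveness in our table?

Let's follow a Dbait molecule into the well. At roughly 20 kDa, 1.25 mg/L puts us near 60 nM. We have a large, highly charged piece of DNA, added from water, facing a membrane it cannot diffuse across. Nothing in the protocol condenses it or carries it in: there is no polyethylenimine, lipid or cholesterol conjugate. Omitting serum reduces nuclease attack, but does not provide an entry route.

Over five hours, a little may be endocytosed, and most of that will be recycled or degraded in lysosomes. To work, enough intact molecules must escape and reach nuclear Ku and DNA-PK to disrupt the response to the roughly 100 double-strand breaks that 2.5 Gy produces. Could spontaneous uptake manage that? It is very unlikely at this concentration. Even cholesterol-conjugated Dbait is generally used at much higher concentrations than carrier-complexed Dbait.

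Now we take the cell's view. It spends five hours without serum, has the DNA removed when the medium is changed, and is then irradiated with its repair machinery essentially undisturbed. The control cell has the same experience. We would therefore expect 60% survival in both arms whether SF767 is intrinsically sensitive or resistant, and probably little effect in the other eight lines too. The 8-base-pair control cannot expose this failure, because it is inactive either way.

We can report an observed enhancement ratio of 0.60/0.60 = 1.0 at 2.5 Gy, labelled as Dbait without a delivery agent, but we should enter intrinsic responsiveness as "not determined". To classify the line, we should complex both DNAs with polyethylenimine, or use cholesterol-conjugated versions at a suitable dose. We should then confirm activity in each line through pan-nuclear γH2AX in unirradiated cells, ideally with labelled Dbait to check nuclear delivery. Only a ratio near 1.0 despite confirmed delivery would justify calling SF767 unresponsive.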